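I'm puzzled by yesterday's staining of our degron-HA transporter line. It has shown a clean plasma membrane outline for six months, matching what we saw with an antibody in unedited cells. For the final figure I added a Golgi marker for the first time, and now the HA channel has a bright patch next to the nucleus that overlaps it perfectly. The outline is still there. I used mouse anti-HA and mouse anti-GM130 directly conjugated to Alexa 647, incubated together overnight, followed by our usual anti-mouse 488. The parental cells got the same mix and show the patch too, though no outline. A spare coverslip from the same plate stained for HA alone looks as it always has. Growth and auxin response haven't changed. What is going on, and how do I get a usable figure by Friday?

Your anti-mouse 488 is binding the mouse GM130 antibody, whose Alexa 647 label doesn't prevent recognition. The patch in parental cells and the normal HA-only coverslip show your line is fine.

For Friday, stain fresh coverslips sequentially:

- Apply anti-HA, then anti-mouse 488 as usual, and wash well.
- Block with 5% normal mouse serum for 30 to 60 minutes to occupy the secondary's free binding sites.
- Add GM130-647 for an hour or two at room temperature, still in mouse serum, then wash and mount.

Include parental cells, which should now show no Golgi patch at 488. If you can borrow rabbit anti-HA, run it in parallel with a cross-adsorbed anti-rabbit 488 as your fallback. Your HA-only coverslip, if you can unmount it, could go straight into the blocking step.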